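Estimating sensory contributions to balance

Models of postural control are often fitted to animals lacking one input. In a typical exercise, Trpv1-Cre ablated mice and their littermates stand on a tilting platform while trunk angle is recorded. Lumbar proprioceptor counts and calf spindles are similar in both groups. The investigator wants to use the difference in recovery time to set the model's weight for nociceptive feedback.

Lumbar and calf counts come mainly from limb proprioceptors. Trpv1-Cre, however, recombines embryonically in molecularly distinct proprioceptors serving the back, so the fitted weight could combine two missing senses. Before fitting, compare the groups for parvalbumin/Runx3 neurons in T6-T9 ganglia, absolute numbers of innervated erector spinae spindles and tendon organs, and VGLUT1 boutons on median versus lateral column motor neurons. The extent of loss must be measured, as it is not established. If back measures fall while limb measures hold, the delay cannot be credited to nociception alone.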